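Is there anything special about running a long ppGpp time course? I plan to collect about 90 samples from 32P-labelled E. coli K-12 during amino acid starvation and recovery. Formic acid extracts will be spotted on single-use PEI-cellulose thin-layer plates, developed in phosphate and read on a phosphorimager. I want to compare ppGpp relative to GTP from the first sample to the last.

Use the standard thin-layer procedure, with a common reference extract on every plate. The length of your series calls for no special treatment.

You may come across advice about long ppGpp series that concerns ion-pair HPLC. When E. coli extracts pass repeatedly through at least one kind of core-shell C18 column, the ppGpp peak splits after 30–50 runs. People restore it with 50 mM EDTA at pH 8.0, and they quantify ppGpp by separate anion exchange because the ion-pair UV measurement remains unreliable.

Your plates are used once, so the ninetieth sample meets a surface as fresh as the first did. You are also detecting radioactivity, so the limits of that UV measurement do not apply. Proceed as follows, under your local radiation rules.

1. Label all cultures in the same medium for long enough to equilibrate the nucleotide pools, and take a sample before starvation.
2. Transfer each timed sample straight into cold formic acid. Keep extraction conditions identical, and spin out the debris.
3. Spot equal small volumes along the origin and let them dry. Spread replicates across plates so that plate differences are not confused with time.
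4. Develop in 1.5 M KH2PO4 at pH 3.4 in a closed tank, until the front approaches the top.
5. Dry the plates and expose the screen, keeping the strongest spots below saturation.
6. Identify GTP and ppGpp against markers, integrate each spot and subtract nearby background.
7. Calculate ppGpp/(ppGpp + GTP). For a molar fraction with uniformly labelled phosphates, first divide the ppGpp signal by four and the GTP signal by three.
8. Compare the reference lanes, and repeat any plate with smeared or overlapping spots.

Leave out the EDTA wash and the extra HPLC run, and put all 90 samples on plates as planned.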